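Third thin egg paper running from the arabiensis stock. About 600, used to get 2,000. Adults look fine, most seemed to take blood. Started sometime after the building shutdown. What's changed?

My best guess is that the shutdown reset the light timer, and fewer females are mating. Lost dusk or lights on at night would disrupt swarming, and virgins still feed and look healthy but rarely lay. I'll check the timer and dimmer today, then stand in the room after lights-out to look for stray light.

Next is temperature or humidity not recovering, which could slow egg development or dry the paper overnight. A logger beside the cage for 48 hours should show about 27 °C and 70 to 80% humidity. Third is smaller blood meals, so I need to count fully engorged females and, if using stored blood, replace anything refrigerated through the shutdown and confirm the feeder reaches 37 °C.

The quickest way to separate these is to dissect 20 fed females after the next collection. Empty spermathecae mean poor mating. Sperm plus retained eggs means delayed laying or a poor laying site, and undeveloped ovaries point to the meal.

Meanwhile, I'll give two feeds three days apart, leave a dark cup of shallow water lined with paper for an extra night, and rear every egg to avoid a bottleneck. If mating is low, I'll add young males once the lights are right. If the next generation is no better, I'll move a cage to another room and ask facilities about painting, pest treatment or water changes.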